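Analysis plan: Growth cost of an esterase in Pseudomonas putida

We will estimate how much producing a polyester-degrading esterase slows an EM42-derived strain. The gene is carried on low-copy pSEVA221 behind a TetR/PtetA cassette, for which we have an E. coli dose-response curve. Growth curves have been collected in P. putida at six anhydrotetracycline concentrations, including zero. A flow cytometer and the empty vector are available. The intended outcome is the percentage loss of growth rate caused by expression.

A quick comparison of treated and untreated wells could report that the esterase costs nothing when both are paying its full cost. TetR/PtetA can lose nearly all regulation on transfer from E. coli to P. putida, even at low copy number. For this vector and lineage, our working expectation is about 1-fold induction, so the E. coli curve cannot be reused with a raised baseline. We will establish whether the zero-dose wells are really off before analysing growth.

1. We will substitute GFP for the esterase, preserving the rest of the plasmid.
2. We will grow the reporter in E. coli and our P. putida strain with zero or 0.5 µM anhydrotetracycline, taking cytometry samples at zero, one and two hours. E. coli will show whether the construct and inducer work.
3. We will measure empty-vector cells of each host in parallel, since untreated reporter cells may already be bright.
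4. For each host and time, we will calculate (induced − empty)/(uninduced − empty) from median fluorescence and inspect the histograms.
5. If the P. putida peaks separate, we will titrate the reporter and relate growth to expression measured in that host.
6. If the peaks are bright and overlapping, with a ratio near one, we will classify expression as constitutive and fit no dose response. Estimating cost at several expression levels will then require a retuned or different regulator.
7. In either case, we will grow empty-vector cells alongside the esterase strain at matched inducer concentrations. We will report the construct's percentage cost as 100 × (1 − esterase strain growth rate/empty-vector growth rate).

Our expectation rests on limited evidence, and the mechanism is unknown. Other labs obtain weak to very strong induction from Tet designs in this species, including some bearing the same name. Our own reporter measurement will therefore decide which branch we follow.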